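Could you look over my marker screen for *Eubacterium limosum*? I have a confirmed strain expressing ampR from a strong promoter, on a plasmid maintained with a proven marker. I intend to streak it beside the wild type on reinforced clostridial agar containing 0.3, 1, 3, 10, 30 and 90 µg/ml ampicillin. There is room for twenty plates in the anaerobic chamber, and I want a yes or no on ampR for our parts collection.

That design could discard a usable gene. In this species, ampR can give no protection on ampicillin agar while allowing selection on carbenicillin at roughly 15–25 µg/ml. Even with carbenicillin, your jump from 10 to 30 could miss it.

Spend twelve plates on duplicates of 5, 10, 15, 20, 25 and 35 µg/ml carbenicillin, six on ampicillin and two without drug, with both strains on each. Titrate both drugs in broth too. The expected range rests on limited evidence, so find where only your marked strain grows, and give each drug and medium its own verdict.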